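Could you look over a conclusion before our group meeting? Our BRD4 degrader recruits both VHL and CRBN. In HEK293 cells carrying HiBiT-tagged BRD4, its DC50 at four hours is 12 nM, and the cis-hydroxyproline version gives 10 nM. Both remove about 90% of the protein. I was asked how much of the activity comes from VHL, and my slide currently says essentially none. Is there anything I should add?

Change the slide to "unresolved." The cis compound may build up to higher levels inside cells, letting its CRBN arm make up for substantial lost VHL activity.

Titrate your unchanged degrader in matched wild-type and VHL-knockout HEK293 cells. The drop in potency or degradation rate on knockout measures what VHL adds.

Then test both compounds by CRBN NanoBRET in live and lysed cells, taking live readings on either side of four hours. Calculate IC50(live)/IC50(lysed). If the lysed values agree and the cis compound has the lower ratio, extra exposure is probably flattering it.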